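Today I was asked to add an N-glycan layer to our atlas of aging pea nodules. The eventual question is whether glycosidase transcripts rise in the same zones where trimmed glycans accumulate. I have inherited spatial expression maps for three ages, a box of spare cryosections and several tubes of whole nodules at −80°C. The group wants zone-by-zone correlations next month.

Those correlations need real glycan signal, and the spare cryosections could come up empty. I might then mistake a preparation failure for glycan loss with age. Unfixed glycoproteins may rinse away or become inaccessible on dehydration.

So I will give the whole nodules 24 hours in 10% formalin and embed them in paraffin. All three ages go on one conductive slide, cut at 7 µm. After baking, dewaxing and rehydration, I will steam it for half an hour in citraconic buffer near pH 3. It must reach the desiccator unrinsed, since PNGase H+ prefers about pH 2.6. Then I can spray the enzyme, digest for two humid hours at 37°C, add CHCA and collect MALDI images at 50 µm.

Support for this choice is slim and labs disagree, so I will first run a fixed section alongside a spare frozen one. Only when I see xylosylated and core-fucosylated glycans, with empty cracks, will I average the trimmed glycans by zone and correlate them with expression.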